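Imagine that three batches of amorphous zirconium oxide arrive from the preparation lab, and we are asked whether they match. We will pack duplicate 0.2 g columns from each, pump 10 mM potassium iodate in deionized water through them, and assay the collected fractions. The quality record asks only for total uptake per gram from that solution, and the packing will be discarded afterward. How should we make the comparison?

Now, there are jobs for which this solution would mislead us. Suppose we wanted to predict service in 1 mM iodate with ten times as much sulfate. Our capacity would be about ten times too high. We would also see a tenth to a fifth of the iodate resist sodium hydroxide, although columns loaded from that mixture usually release it all. For such a prediction we would need several cycles on the real feed.

But look at what the record asks for. It wants total uptake from one fixed solution. Iodate that would never strip counts toward that total just as much as iodate that would, and nobody is forecasting reuse or performance in another liquid.

So we proceed in the ordinary way. Keep the pH and flow the same for every column, and load until what comes out is as concentrated as what goes in. Rinse each with about 15 mL of deionized water. Take the iodate fed, subtract what appears in the effluent and rinse, and divide by the sorbent mass. Then compare the batches on that number, using the duplicates to judge the scatter.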